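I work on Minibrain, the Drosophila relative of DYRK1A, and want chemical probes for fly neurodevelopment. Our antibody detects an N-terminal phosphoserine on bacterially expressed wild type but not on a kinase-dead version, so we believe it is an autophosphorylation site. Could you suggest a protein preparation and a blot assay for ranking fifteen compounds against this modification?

First dephosphorylate some mature Minibrain, remove the phosphatase and add ATP. If the signal readily returns, use that preparation. Otherwise, the site may react only during folding, like DYRK1A Ser97.

For DYRK1A, the solution is to express Y319E or Y319D in E. coli at 6 °C. Low temperature postpones the serine reaction, and the substitution imitates its apparent prerequisite, activation-loop tyrosine phosphorylation. Cooling alone leaves wild type unable to gain p-Ser97, and equivalent changes at Tyr321 make the protein aggregate. This is established only for DYRK1A, so test whether it transfers.

1. Align the kinases, and separately substitute aspartate and glutamate at each candidate tyrosine, beginning with the counterpart of Tyr319.
2. Express the variants and wild type at 6 °C and at warmer temperatures, then purify them cold without phosphatase.
3. Keep a soluble variant that starts with little phosphoserine, gains it with ATP and phosphorylates a peptide normally.
4. Preincubate it with compound dilutions, add 100 µM ATP and blot. Fit (compound − no-ATP)/(vehicle − no-ATP) to a four-parameter logistic curve.
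5. Verify hits on wild-type Minibrain, adding them before inducing expression in cells.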